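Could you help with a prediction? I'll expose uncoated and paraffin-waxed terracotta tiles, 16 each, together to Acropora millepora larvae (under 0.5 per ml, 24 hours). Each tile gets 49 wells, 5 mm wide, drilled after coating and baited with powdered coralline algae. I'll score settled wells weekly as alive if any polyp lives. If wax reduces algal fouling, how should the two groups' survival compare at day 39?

Let's sketch one well. Drilling removes the wax, so in both groups a larva meets bare terracotta and the same coralline bait. What differs is the surface surrounding the well.

We should check the scoring, because a well with more spat has more chances to stay alive. If each spat independently had a 30% chance of surviving, one would give 30% well survival and two would give 51%. So a large false benefit needs something like twice as many spat per settled well on waxed tiles. Larvae can cluster, but with a shared, sparse supply and many identically baited wells, we have little reason to expect that imbalance. Starting counts would confirm this.

Could the bare wells erase the benefit? Some algae will grow inside them in both groups. However, a spat in a 5 mm well is never more than 2.5 mm from the wall, within reach of surrounding turf that spreads inward, shades it and traps sediment. Keeping that surrounding surface cleaner should still help, while the spat avoid sitting on wax.

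We should therefore expect losses in both groups, but a higher proportion of settled wells alive on waxed tiles at day 39. The gap will depend on how heavily the uncoated tiles foul.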